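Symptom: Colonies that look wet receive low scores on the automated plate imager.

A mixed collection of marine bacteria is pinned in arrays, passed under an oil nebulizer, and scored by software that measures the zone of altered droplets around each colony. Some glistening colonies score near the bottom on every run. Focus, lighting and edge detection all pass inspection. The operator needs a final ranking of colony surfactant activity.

Possible cause: Appearance proves nothing, but zone size depends partly on surfactant mobility. Even perfect imaging underrates compounds retained at the colony, and rerunning preserves that bias.

Remedy: The error's usual size is unknown, so test every isolate off the agar. Vortex an unsprayed colony in 500 µL of water, transfer 20 µL to Parafilm, and record its diameter one minute later. Run water and 1% SDS as controls. Rank recoverable activity by drop diameter and reach by zone size, without averaging them. A wide drop with a small zone suggests retained surfactant.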